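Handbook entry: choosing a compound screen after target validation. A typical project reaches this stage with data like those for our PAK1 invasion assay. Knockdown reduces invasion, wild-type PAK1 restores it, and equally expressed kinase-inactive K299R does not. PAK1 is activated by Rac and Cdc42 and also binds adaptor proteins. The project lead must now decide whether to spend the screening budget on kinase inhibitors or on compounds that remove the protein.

The choice depends on whether invasion needs catalysis, which one failing mutant cannot settle. An active-site substitution may also disturb conformation or adaptor binding. If that explains the failure, even an excellent inhibitor could leave invasion untouched.

1. **Disable the enzyme from another domain.** This step matters most, because two active-site mutants can share a hidden defect. Choose single residues that contact the activator, avoiding motifs that hold domains together. In PAK1, the GTPase-binding and autoinhibitory regions overlap, so discard substitutions that activate the kinase.
2. **Make a fragment without the catalytic domain.** Keep the interaction region whole, since cutting into it could remove the function you are looking for.
3. **Express the panel at matched levels.** First deplete endogenous PAK1 through its untranslated region, which spares the constructs. Include vector, wild type and K299R as references.
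4. **Measure every variant's activity.** Test basal and stimulated conditions, ideally in the invading cells too, because other inputs may bypass the blocked activator.
5. **Tabulate activity against invasion.** Give success more weight than failure. A protein can fail for many reasons, but one that rescues while inactive argues that catalysis is dispensable.
6. **Challenge any rescue.** Bulk assays can miss weak or selective phosphorylation by an intact active site. Rescue by the fragment in knockout cells is stronger evidence. Use co-immunoprecipitation before blaming a failure on lost binding.
7. **Choose the screen.** If a verified inactive variant rescues, favor removing the protein or disrupting its interactions. If all the distinct inactive variants fail, inhibitors are a reasonable bet, although the requirement remains unproven. Try existing selective inhibitors before committing the budget.

For targets with no separable activation step, replace step 1 with domain deletions or selective inhibitors.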